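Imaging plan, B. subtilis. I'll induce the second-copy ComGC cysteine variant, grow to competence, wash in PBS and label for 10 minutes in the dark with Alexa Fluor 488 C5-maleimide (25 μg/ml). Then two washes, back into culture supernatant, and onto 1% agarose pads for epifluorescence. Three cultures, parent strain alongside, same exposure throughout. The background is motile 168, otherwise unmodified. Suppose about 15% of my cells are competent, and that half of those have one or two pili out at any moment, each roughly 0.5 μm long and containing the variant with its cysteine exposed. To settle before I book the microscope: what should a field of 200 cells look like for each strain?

Of 200 cells, about 30 should be competent and about 15 should have pili out, giving roughly 15 to 30 filaments. Whether these are recognisable depends on what else takes up the dye and how well such short structures can be seen.

Flagella are an obvious concern in a motile strain, because labelled filaments several micrometres long would swamp the pili. Maleimide needs an accessible thiol, however, and the native Hag flagellin of 168 lacks cysteine. Labelling its flagella this way requires an engineered cysteine, so they should remain dark in both strains.

Other surface thiols will give some cell-body fluorescence, and damaged cells may be very bright. A 0.5 μm pilus is only about twice the roughly 0.25 μm optical resolution, so this glow could hide those pointing along the optical axis or lying against the cell. Pili projecting sideways should still be visible as short stubs. This will reduce the count without erasing the difference between strains.

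Pili may also retract during washing and mounting. The labelled subunits can return to the membrane and be reused, and returning the cells to their supernatant favours continued activity. Turnover should therefore mostly change which cells display pili, although unlabelled subunits may make some filaments dimmer.

The variant field should show mostly rods with faint outlines or diffuse fluorescence, with up to about 15 cells, perhaps nearer 10 in practice, bearing one or two short fluorescent projections. Some competent cells may also have brighter bodies or spots. The parent field should show background body staining and occasional bright damaged cells, but essentially no fluorescent filaments, since its pili lack the added cysteine and its flagella do not label. The booking can go ahead, using a high-aperture oil objective and allowing roughly ten fields to collect 100 or more piliated cells.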